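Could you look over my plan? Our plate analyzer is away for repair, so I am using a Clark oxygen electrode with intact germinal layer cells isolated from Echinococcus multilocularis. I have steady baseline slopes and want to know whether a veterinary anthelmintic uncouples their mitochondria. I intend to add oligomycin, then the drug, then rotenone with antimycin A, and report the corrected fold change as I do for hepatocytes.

Express the drug's effect as (rate after − rate before) / rate before, using each chamber's rate after oligomycin as "before", and confirm it by loss of membrane potential.

These cells can respond to uncouplers while ignoring rotenone and antimycin A. Your final rate could therefore still include mitochondrial respiration. Whichever instrument measures it, subtracting that rate could leave a denominator near zero.

1. Compare the inhibitors with vehicle first, verifying the stocks on your hepatocytes. The insensitivity is one laboratory's observation, so check it in your chamber. If only the hepatocytes respond, drop both the addition and the correction. If the parasite rate falls to a clear plateau, keep them.
2. Titrate the drug and FCCP separately, then run each alongside matched DMSO in at least three independent experiments. Make sure the starting rate is well above the electrode's cell-free oxygen consumption.
3. Stain separately treated cells with TMRE and measure fluorescence per aggregate area.

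Faster oxygen use together with dimmer staining than DMSO supports uncoupling.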